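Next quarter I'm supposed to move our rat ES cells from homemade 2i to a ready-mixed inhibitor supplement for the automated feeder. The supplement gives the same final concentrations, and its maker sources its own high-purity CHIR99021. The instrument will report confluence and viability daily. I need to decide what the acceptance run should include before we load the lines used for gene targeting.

I should keep the targeting lines on homemade 2i until the supplement passes a side-by-side karyotype comparison. Buying a premix still changes our CHIR99021 source, and that can leave half or more of rat ES cells aneuploid within a few passages. Stated purity can match, and confluence and viability can look normal throughout.

I'll hold back proven inhibitor and unexposed cells, then seed both media from one karyotyped vial, with CHIR99021 at 3 µM and PD0325901 at 0.5 µM. Both cultures will go on the feeder so that handling matches. After three or more passages at 48-hour spacing, I'll read about 55 coded metaphases from each and calculate a 95% interval for the euploidy difference, logging suppliers and lots.

A clear fall is enough to refuse the supplement, although it won't identify the ingredient or mechanism. Two poor cultures would make me check the stock, shared reagents, handling and spreads. An uncertain result means a new thaw and more metaphases. I'll release the supplement only if euploidy reaches our targeting standard and the interval excludes a drop too large to accept.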